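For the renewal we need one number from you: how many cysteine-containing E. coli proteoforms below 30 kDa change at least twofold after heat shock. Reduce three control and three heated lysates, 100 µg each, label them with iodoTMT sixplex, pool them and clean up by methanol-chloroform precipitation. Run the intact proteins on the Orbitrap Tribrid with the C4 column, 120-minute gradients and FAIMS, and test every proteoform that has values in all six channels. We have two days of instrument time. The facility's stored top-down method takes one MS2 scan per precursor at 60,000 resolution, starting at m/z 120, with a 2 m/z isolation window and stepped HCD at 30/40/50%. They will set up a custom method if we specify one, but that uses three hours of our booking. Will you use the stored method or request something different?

The count depends on each proteoform yielding both an identification and six measurable reporters. The stored scan starts low enough to include reporters at m/z 126 to 131, and 60,000 resolution easily separates them while serving reasonably for sequence fragments. Coisolation could compress ratios, but a 2 m/z window with FAIMS is already a sensible compromise, and narrowing it would sacrifice signal. Precipitation follows pooling, so its losses should affect the channels equally.

Collision energy is harder to dismiss. Stepping through 30, 40 and 50% would be reasonable for a protein carrying amine-directed tags on every lysine. IodoTMT, however, labels only cysteines, typically about 1% of E. coli residues, so a small protein often enters the collision cell with just one to three tags. The deposited energy spreads over a large molecule with a hundred or more backbone bonds competing to break. At moderate energies, many tags can remain intact on large fragments, and whatever reporter signal emerges is divided among six channels. Only about a third of the ions receive the highest step. Much harsher activation favors reporter release, but destroys the large fragments needed for identification, so simply raising the energy of the single scan is a poor remedy.

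The resulting risk is a run with good identifications but weak or missing reporters. Requiring all six values makes that especially damaging, because a strongly changing proteoform has three low channels and is among the likeliest to be excluded. The reported number could therefore be biased downward. A second scan reduces the number of precursors sampled, and setup takes three of at most 48 hours, but there would still be time for many gradients of this single pool.

The better choice is a custom method with two MS2 scans per precursor, retaining stepped HCD for identification and adding a high-energy reporter scan, with about 80% as an assumed starting value. Six-channel completeness should be checked on the first injection and that energy adjusted before the rest are queued. Confidence in this choice is moderately high, although the size of the gain is uncertain.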